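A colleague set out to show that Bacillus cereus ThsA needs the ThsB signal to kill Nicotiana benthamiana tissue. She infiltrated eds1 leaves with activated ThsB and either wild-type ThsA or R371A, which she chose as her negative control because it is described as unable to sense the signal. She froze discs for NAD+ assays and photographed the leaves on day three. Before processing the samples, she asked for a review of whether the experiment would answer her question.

The main omission is a comparison of R371A alone with wild type alone. The SLOG domain appears to restrain ThsA as well as bind signal. In these leaves, unstimulated wild type lowers NAD+ mildly, whereas R371A can deplete it further and kill without ThsB. Both of her treatments could therefore die, wrongly suggesting that the signal is irrelevant. Another pocket substitution could do the same. She should repeat the experiment as follows.

1. Express R371A alone in eds1 leaves, alongside wild type, catalytically dead N112A, empty vector and constitutively active SARM1.
2. Repeat that set with active ThsB and with its catalytic-glutamate mutant. Use ThsB activated by glycine replacement in the BB-loop, since the native protein is silent here.
3. Begin at an Agrobacterium OD600 of 0.4 per construct, bringing the total to 0.8 with empty vector. Dilute the producer until it neither lowers NAD+ nor kills alone, going below 0.01 if necessary.
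4. Sample NAD+ at about 40 hours, track ion leakage from day three, and score death on days five to six. Her photographs were too early, and surviving tissue can still have lost NAD+.
5. Compare at similar protein levels. If R371A alone depletes more than wild type alone, classify it as autoactive. Accept it as simply signal-blind only if its resting activity is not raised and active ThsB adds nothing. If NAD+ is near the assay floor, lower expression before judging that response.
6. Answer the original question by comparing wild-type ThsA with active versus dead ThsB. Use N112A as the negative control for catalysis.
7. Test the N112A R371A double mutant, which should cause neither depletion nor death.

Her interpretation should stay narrow, because this behavior is known from one overexpressed ThsA in one plant species. Loss of restraint is plausible, but so is heightened sensitivity to a plant metabolite. Assaying purified protein with and without leaf extract could help distinguish them, and any new ortholog or host needs its own test.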